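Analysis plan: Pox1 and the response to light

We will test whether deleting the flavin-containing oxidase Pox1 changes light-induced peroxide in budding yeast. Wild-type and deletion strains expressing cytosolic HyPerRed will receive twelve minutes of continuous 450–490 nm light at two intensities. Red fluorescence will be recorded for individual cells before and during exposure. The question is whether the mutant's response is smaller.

Under this illumination, raw HyPerRed fluorescence in yeast plateaus for a couple of minutes and then drops despite rising peroxide, so baseline normalization alone would misstate the response.

We will therefore also image each genotype expressing the peroxide-insensitive probe C199S, using identical acquisition at both intensities. Every cell will be normalized to its pre-illumination value. Each sensor value will then be divided by the mean normalized C199S value for the matching genotype, time and intensity, assuming proportionally equal fading. Ratios exceeding 1 will indicate increased peroxide. The genotypes will be compared on this ratio.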